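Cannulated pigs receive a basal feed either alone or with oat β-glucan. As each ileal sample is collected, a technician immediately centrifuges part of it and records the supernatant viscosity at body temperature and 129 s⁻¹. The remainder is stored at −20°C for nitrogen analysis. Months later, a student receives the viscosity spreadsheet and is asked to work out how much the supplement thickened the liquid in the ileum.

The right calculation follows from what happened to each sample before it was read.

1. Let C be the viscosity of control liquid and D the increase caused by the supplement. At a fixed temperature and shear rate, supplemented liquid has viscosity T = C + D. We want D.

2. Let r be the fraction of that increase which survives handling. As simple bookkeeping, the observed difference between diets is then r × D.

3. If digesta is frozen and gently thawed before measurement, r can be close to zero, probably because β-glucan aggregates and stays undissolved. A negligible difference could then mean either a small D or a small r.

4. That ambiguity is why thawed supernatants are read both without heating and after being sealed, held at 80°C for 10 minutes, mixed and cooled. Heat also raises the control, roughly twofold, so the proper contrast becomes T(heated) − C(heated). This measures recoverable thickening. Whether it equals D is unestablished and would need checking against fresh readings.

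5. Here, the technician recorded viscosity at collection. Only the material for nitrogen analysis entered the freezer. Freezing cannot have affected the spreadsheet, so we take r as 1, and the usual formula applies: D = T(fresh) − C(fresh).

6. The student should therefore average the readings for each pig on each diet and subtract the control mean from the supplemented mean. For uncertainty, a gamma model with a log link suits widely spread positive values, with allowance for any repeated use of the same pig. Exponentiating its diet coefficient gives the ratio T/C.

The student can report that difference with its confidence interval and measurement conditions, noting that it excludes thickening by insoluble particles. There is no reason to retrieve and heat the stored material, because the existing readings already give the closer estimate of conditions in the ileum.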